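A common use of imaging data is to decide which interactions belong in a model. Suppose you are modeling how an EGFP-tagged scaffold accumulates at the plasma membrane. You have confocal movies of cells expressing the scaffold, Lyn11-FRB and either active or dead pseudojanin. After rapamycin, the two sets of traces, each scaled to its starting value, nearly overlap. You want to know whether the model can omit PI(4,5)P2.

The usual approach is to drop the lipid term when active and dead enzyme look alike, but this overlooks what both groups share. Lyn11-FRB can itself reduce membrane localization, and scaling resets the reduced baseline to 100%. Little scaffold may remain, and that remainder may be unusually tightly bound.

Before simplifying the model, image the scaffold alone, with the anchor, and with the whole system, matching expression, total DNA and timing. Compare unscaled values of L = 100 × M/(M + C), where M and C are mean membrane and cytosolic intensities. Free EGFP, imaged separately, defines the floor. Anchor interference is documented for only one protein, so it must be measured for yours.

Next, omit the anchor and co-express constitutively active 5-phosphatase IV for about 14 hours, comparing against inactive enzyme and scaffold alone. In separate wells, confirm that a PI(4,5)P2 reporter leaves while a phosphatidylserine reporter stays.

Loss specific to the active enzyme argues for keeping a lipid dependence, possibly an indirect one. Even with an unaffected baseline, the movies constrain only retention over minutes.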